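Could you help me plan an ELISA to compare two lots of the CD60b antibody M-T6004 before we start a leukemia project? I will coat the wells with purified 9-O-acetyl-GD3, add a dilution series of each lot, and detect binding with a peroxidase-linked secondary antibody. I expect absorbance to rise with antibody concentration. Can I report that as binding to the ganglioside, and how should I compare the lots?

Yes, binding above the blank reports the ganglioside in this assay. That reading becomes uncertain when cell proteins are present. Antibodies against 9-O-acetyl-GD3 detect numerous proteins on blots of pre-B leukemia cells, and proteins may also add to the staining of whole cells. Your wells are coated with purified lipid and contain no cell proteins, so an ordinary ELISA will do.

1. Dissolve the ganglioside in ethanol, add the same amount to each test well, and let the solvent evaporate. Prepare blank wells with ethanol alone. Do not use alkaline carbonate coating buffer, because alkali removes O-acetyl groups.

2. Block all wells with 1% bovine serum albumin in phosphate-buffered saline. Leave detergent out of the buffers, since it can strip the lipid from the plastic.

3. Bring both lots to the same starting concentration and make twofold dilutions. Add each dilution to replicate coated and blank wells, keeping both lots on one plate. Include an isotype control and wells without primary antibody.

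4. Incubate, wash, and add a secondary antibody that recognizes the class of your primary. Incubate and wash again, then develop all wells for the same time, staying within the linear range of the reader.

5. Check that the controls are low. At each concentration, subtract the mean absorbance of the blank wells from that of the coated wells. Matching the blanks matters because background can rise with antibody concentration too.

6. Plot corrected absorbance against the logarithm of concentration. Compare the plateaus and the concentrations giving half-maximal signal, extending the series if needed to reach a plateau.

Report the corrected signal as binding to 9-O-acetyl-GD3, and use the two curves to compare your lots.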